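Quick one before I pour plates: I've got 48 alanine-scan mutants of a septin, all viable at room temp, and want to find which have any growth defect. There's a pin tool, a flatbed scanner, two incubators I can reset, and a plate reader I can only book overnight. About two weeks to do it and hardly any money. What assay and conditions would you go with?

I'd pin serial dilutions onto YPD at room temperature, 30°C and 37°C, and scan them daily. Septin defects often show up with heat, and dilutions reveal modest differences that one dense spot hides. Use dropout medium if you need plasmid selection, and make sure any covering wild-type copy is gone.

Grow two independent isolates of each mutant overnight at room temperature in 96-well plates, dilute into fresh medium for about four hours, and adjust roughly to OD600 0.5. Make four tenfold steps, counting the undiluted culture, and resuspend just before pinning. With a 48-pin tool, that fits ten mutants, wild type and a known ts strain (cdc12-6 if you have it) per plate. You'll need ten plates per condition, so pour about 100 at 25 mL each to cover follow-ups. Let them dry for two days so the spots don't run.

Scan at 24, 48 and 72 hours with fixed settings and a black background. Score colony size as well as the last dilution that grows, because slow strains catch up. Keep a thermometer in water beside the warm plates, and avoid tall stacks.

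Once you have the 72-hour scans, reset the incubators to 35°C to rank the hits and 38°C to push the apparently normal mutants, provided wild type still grows. Include all 48 at 35°C, since growth at 37°C doesn't guarantee growth just below it: the cell's response to heat may compensate for some mutations. If you have somewhere at 16 to 18°C, start a set there on day one, as cold sensitivity takes about a week to score. Use week two to repeat the hits from fresh cultures.

Save the reader for borderline cases, where doubling times are more sensitive than spots. Run triplicates from OD600 0.05 with shaking, filling the edge wells with water. If you can borrow a microscope, also look after four to six hours at 37°C, since elongated buds and cell chains often expose septin mutants that grow normally.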